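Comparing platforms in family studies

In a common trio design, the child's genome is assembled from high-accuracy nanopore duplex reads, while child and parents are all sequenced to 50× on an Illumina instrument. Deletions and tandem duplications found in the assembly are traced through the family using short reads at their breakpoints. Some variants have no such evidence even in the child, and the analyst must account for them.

A breakpoint yields evidence only if its sequence is distinctive and reads cover it accurately. Blaming identical repeats ignores the second condition, although about three in four unsupported human duplications satisfy the first.

Begin with trustworthy alleles, since consensus mistakes create false novelty and spoil exact matches. Select variants at least 4 kb apart and assemble each haplotype with 2 kb flanks. Accept those with one correctly sized event, at least three closely agreeing spanning reads, and no leftover variants.

Next, slide a read-length window across each breakpoint. Expected support is the proportion of windows aligning better to a reference carrying only that variant than to the ordinary reference. Finally, map the child's short reads to the allele and count flawless breakpoint crossings. Regional depth is no substitute, as other copies contribute to it.

Classify deletions and duplications separately. Expected support below 0.3 marks an uninformative junction, which may also be poorly covered. Values from 0.5 upward suggest poor sequencing when crossings number under five and fall well below those of supported variants. With plentiful crossings, examine the software. Report each class's share, remembering that complex loci may behave differently.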